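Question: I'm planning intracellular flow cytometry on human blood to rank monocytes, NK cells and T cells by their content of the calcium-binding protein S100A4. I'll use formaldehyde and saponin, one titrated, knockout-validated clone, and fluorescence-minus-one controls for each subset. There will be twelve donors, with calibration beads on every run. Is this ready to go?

Best answer: One assumption is still untested, namely that your clone sees the same proportion of its target in three different lineages. Your controls cover background, specificity and instrument drift. None would reveal protein that is present but poorly detected in one kind of cell, and such a shortfall would follow that cell type through every donor.

If it affected monocytes, say, they could hold the most S100A4 and still finish second. I can't tell you that this happens with your clone. The warning comes from limited evidence in mouse retina, where two parvalbumin antibodies label the correct cells, yet the large ones are weak with one and strong with the other. Fixation, calcium or binding partners might hide an epitope, but the cause is unresolved.

So get an independent antibody to confirm the order before you treat it as expression. On several donors, co-stain with one from another host, preferably against a separate epitope. Include tubes with each alone to spot competition, and reverse the fluorophores. Subtract each subset's background and rank the subsets with each antibody. If the order holds, and the antibodies differ much less than the subsets do, run all twelve. If it changes, sort the populations for mass spectrometry.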